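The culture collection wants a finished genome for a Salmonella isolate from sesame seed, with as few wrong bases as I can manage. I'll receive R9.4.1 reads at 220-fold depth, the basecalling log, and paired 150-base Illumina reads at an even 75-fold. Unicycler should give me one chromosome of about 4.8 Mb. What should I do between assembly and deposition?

I'm choosing a series of corrections, and only the last output gets deposited. Demanding improvement at every stage can be a trap, because it excludes any stage that swaps stubborn faults for a larger crop of easy ones.

Long-read polishing is probably such a swap. It can fix repeats that short reads can't resolve, while scattering homopolymer indels that they can. Leaving it out would feel careful, yet I'd deposit several dozen errors where about six was achievable.

Medaka goes first, then, for a single round, with the model taken from the basecalling log. I won't be put off when tens of errors become thousands. NextPolish follows directly, with no Racon in between. One round is often enough, but since they want the fewest errors possible, I'll run four and deposit that result.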